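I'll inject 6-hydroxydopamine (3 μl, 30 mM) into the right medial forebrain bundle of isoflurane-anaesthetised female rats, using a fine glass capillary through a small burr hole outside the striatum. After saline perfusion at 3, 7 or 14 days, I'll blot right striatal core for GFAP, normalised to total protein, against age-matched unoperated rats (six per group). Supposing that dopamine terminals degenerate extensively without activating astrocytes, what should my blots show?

If these blots misled me despite even loading and tidy controls, the likeliest form would be a GFAP rise that I wrongly blamed on denervation. My first suspect would be the surgery, since unoperated rats have had no anaesthetic, burr hole or capillary track. To matter, that response would have to reach the striatal core and raise its GFAP by perhaps a few tens of percent for days. Gliosis from a fine capillary is concentrated around the track and injection site, both outside the sampled tissue, and brief isoflurane is unlikely to cause a lasting rise. A large craniotomy or a track through the striatum would worry me, but here I expect little effect.

I also wonder about the denominator, because losing terminals removes protein and could make unchanged GFAP look enriched. Yet dopamine axons account for only a small share of striatal protein. Even losing a rough 5% of the total would inflate the ratio by only about 5%, within ordinary blot scatter.

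Then there is rat immunoglobulin heavy chain, which runs near GFAP at about 50 kDa and can be recognised by an anti-mouse secondary antibody. A false rise would require appreciably more immunoglobulin in lesioned samples. Saline perfusion of both groups removes most blood, and any barrier leak should lie mainly near the injection, so I think this is unlikely too.

On the stated supposition, I expect a GFAP band at about 50 kDa with essentially the same normalised intensity in lesioned and unoperated rats at 3, 7 and 14 days, giving ratios near one. Tyrosine hydroxylase in the same lysates should fall markedly by 7 to 14 days, confirming that the flat GFAP accompanies a successful lesion. A clear, sustained GFAP rise would argue against the supposition.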